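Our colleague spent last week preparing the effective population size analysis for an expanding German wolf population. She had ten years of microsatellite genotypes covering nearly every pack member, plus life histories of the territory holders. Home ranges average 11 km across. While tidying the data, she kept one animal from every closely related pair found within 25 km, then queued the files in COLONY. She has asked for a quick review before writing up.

Bring the exclusion distance down to about one home range, here 11 km. Her choice is understandable, because the estimator reads frequent siblings as a small population, and stricter cleaning should therefore push Ne upward. In almost completely sampled wolves, however, 25 km can give an answer a third to nearly a half below that at 10 km. It may discard established breeders next door, or leave too few animals for a small marker panel. Neither explanation has been tested, and the pattern may not hold everywhere, so the revision should check it.

She should first separate the records into five-year generations. Simulated pairs drawn from her allele frequencies will supply a threshold for first-degree relatives, such as 0.45. After thinning those pairs within 11 km, she should use COLONY's full-likelihood option with a suitable mating system, confirming that sample size remains of the order of Ne.

Next she should bracket that run with 5, 15 and 25 km, listing each estimate beside its sample size. Random subsamples of equal size will help expose a sample-size effect. Gaps between these runs say nothing about population change.

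The life histories provide the deciding check: Ne = (kN − 1)/(k − 1 + V/k). Here N counts territorial adults, while k and V are the mean and variance of lifetime offspring that secured territories, excluding parents still alive. She should prefer the distance that stays near this value in both periods, judged against their closing years because the population is expanding. Where histories are inadequate, the pack count is a rough substitute.

Lastly, she should estimate Ne from linkage disequilibrium within local genetic groups, since pooling can bias it severely downward. Each group should fit inside a circle with a radius of twice local mean dispersal. With FST below about 0.2, their sum should roughly match the sibship result.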